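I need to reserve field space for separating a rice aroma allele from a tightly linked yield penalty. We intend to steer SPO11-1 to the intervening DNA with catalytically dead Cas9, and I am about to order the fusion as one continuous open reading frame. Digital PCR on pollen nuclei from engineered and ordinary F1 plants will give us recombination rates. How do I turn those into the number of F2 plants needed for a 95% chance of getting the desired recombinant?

Hold the order, because your population size depends on having an active fusion and a true crossover rate.

1. Redesign the insert around genomic SPO11-1 with its introns. An intronless fusion can fail to complement in rice even under the maize ubiquitin promoter, so you should budget no gain from it.

2. Introduce the new version into callus from a spo11-1 heterozygote's seeds. Homozygous mutant regenerants should set seed, while their dCas9-only counterparts stay sterile. Blot anthers to check that the fusion remains whole.

3. Screen plenty of F1 events for full-length protein, accumulation of each guide and binding by ChIP-qPCR. Suitable plants may be as rare as one in a hundred.

4. Type engineered F1 pollen, ordinary F1 pollen and pooled parental pollen together, using probes that cleanly distinguish alleles. Load 1,000–2,000 nuclei per 26,000-partition well and expect about four fifths to go untyped.

5. Call the respective recombinant fractions T, C and B. Everything in B is false, and it may reach a few per thousand. Your usable rate is r = T − B. Report (T − B)/(C − B) beside T/C, with errors from all three samples.

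6. Only one of the two reciprocal products is useful, so set p = r/2, provided the markers delimit the stretch where you need the exchange. Each F2 samples two meioses, giving N = ln(0.05)/[2 ln(1 − p)], or about 3/r. If half of T were artifact, using it uncorrected would leave you with half the plants required.

7. Retest heterozygous descendants, including guide-free siblings carrying the fusion, and verify the baseline in F2 seedlings, since pollen reports only male meiosis.

Plan with the lower confidence limit of r. Successful stimulation rests on little evidence and has not been consistent elsewhere, so reserve space using C − B until your own increase repeats.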